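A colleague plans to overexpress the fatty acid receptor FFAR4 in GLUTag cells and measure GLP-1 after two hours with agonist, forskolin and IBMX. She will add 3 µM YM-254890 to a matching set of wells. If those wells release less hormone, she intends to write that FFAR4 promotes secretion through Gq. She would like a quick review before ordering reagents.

She should expect less hormone whether or not FFAR4 uses Gq. At 3 µM, YM-254890 strongly suppresses the forskolin/IBMX response of GLUTag cells that carry no added receptor. Suppression persists at 100 nM, so dilution alone will not rescue the design.

I recommend stimulating with the phorbol ester PMA at 300 nM, which raises secretion about fourfold and is not detectably affected by the inhibitor. She should take the lowest inhibitor dose that maximally blocks agonist-evoked calcium flux. A 15-minute pretreatment at 100 nM is workable.

Control and FFAR4 cells each need basal, PMA and PMA-plus-agonist wells, with and without inhibitor. These will show whether PMA is spared in her hands and whether the agonist's effect remains visible, because PMA can make a receptor harder to detect. It also activates protein kinase C downstream of Gq, so an unchanged effect might leave a Gq contribution unseen.

She should express each agonist value as a percentage of its matching PMA-only value, inspect the raw numbers, and claim Gq involvement only if both checks pass and the enhancement shrinks.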